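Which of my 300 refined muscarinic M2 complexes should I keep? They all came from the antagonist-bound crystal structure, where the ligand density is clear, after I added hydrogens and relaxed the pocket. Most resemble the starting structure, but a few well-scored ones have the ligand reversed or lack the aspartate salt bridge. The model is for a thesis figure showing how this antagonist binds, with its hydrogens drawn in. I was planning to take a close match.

Go ahead with a close match. Reversed poses deserve testing when a pocket will be emptied and used to screen other compounds, because pose accuracy does not reliably predict that performance. Your figure depicts the crystallized antagonist itself, so agreement with experiment is the right criterion.

Superpose the pocket backbones, calculate ligand heavy-atom RMSD, and keep complexes within about 1 Å that preserve the salt bridge and observed hydrogen bonds. Choose a well-scored one without clashes, check it against the density, and state in the caption that the hydrogens were modeled.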